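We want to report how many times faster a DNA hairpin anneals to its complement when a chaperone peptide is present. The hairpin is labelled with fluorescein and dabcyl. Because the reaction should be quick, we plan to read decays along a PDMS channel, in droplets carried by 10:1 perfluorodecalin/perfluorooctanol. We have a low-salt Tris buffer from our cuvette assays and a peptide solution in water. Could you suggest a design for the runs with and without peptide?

Most people would keep the cuvette buffer, perhaps after checking in a cuvette that salt leaves the hairpin's decay alone. That check would pass, and it would mislead you. In your droplets, low salt distorts this hairpin's decay, so both rates would rest on a faulty starting signal. You cannot assume that the error cancels in their ratio.

Work at 150 mM NaCl, where the distortion disappears, with 25 mM Tris at pH 7.5, 0.2 mM MgCl2 and 1 µM labelled DNA. Make up the hairpin, complement and peptide inlets in this buffer, since peptide delivered in water would dilute the salt. Salt can change binding to DNA, so confirm that the peptide still binds before the kinetic runs.

Next, record equilibrated hairpin and duplex as your start and end references. In this buffer they match their cuvette decays and hold steady down the channel. Then follow annealing with peptide, and again with buffer alone in the peptide line. Fit both time courses and report the ratio of the rate constants at 150 mM NaCl.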